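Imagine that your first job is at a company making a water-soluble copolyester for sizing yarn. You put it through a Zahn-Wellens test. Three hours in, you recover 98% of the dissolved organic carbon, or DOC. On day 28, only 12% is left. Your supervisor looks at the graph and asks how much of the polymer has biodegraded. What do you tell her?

You tell her that 88% was removed, and that the share biodegraded may be considerably smaller. Think about what was in the flask at three hours. It was mostly intact polymer. Over the following weeks, ester bonds break, and the new molecules may settle onto sludge or glass. Your carbon analyser cannot tell that from digestion.

So ask whether the microbes used oxygen. Seal the polymer in pressure-sensing bottles with washed sludge, a CO₂ trap and enough air. Use 100–500 milligrams of solids per litre, and 2.5–4 milligrams per milligram of test carbon. Run replicates, blanks, reference and toxicity controls for 28 days. Above all, measure DOC in those very bottles, so different conditions cannot explain a disagreement.

Subtract the blank's oxygen use and divide by the dose's theoretical demand. That is your answer, and you need 60%. Growth normally leaves it ten or twenty points under DOC removal. If it fails and lies far lower, investigate the monomers and residues. The evidence here is narrow, with sorption inferred, which is why you check your own polymer.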